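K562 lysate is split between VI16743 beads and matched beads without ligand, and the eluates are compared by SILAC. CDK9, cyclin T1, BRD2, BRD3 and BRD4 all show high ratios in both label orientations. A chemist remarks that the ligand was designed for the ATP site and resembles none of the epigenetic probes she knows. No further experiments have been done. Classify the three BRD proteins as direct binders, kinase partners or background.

High ratios arise when a protein binds the ligand itself or travels with something that does. Background proteins stick about equally to both bead types.

**1. Which classification fits best?**
Each is a putative direct binder, probably through its bromodomains, with indirect capture not excluded. VI16743 is one of several chemically diverse kinase ligands that enrich all three. Such compounds can enter acetyl-lysine pockets without a familiar mimic, so the chemist's remark rules nothing out.

**2. What is wrong with calling them CDK9 partners?**
These beads take up CDK9 whether or not it carries BRD4. Moreover, BRD2 and BRD3 have no C-terminal motif for recruiting CDK9-cyclin T. That explanation would be persuasive if they were detectable in the lysate but unenriched.

**3. How can the call be confirmed?**
Support for VI16743 stops at enrichment, so titrate free ligand, a BET inhibitor and a selective CDK9 inhibitor separately. Free ligand demonstrates only specificity. Direct binders should leave with the BET inhibitor yet remain as CDK9 is displaced. Then test the site using BRD4 Y97A for the first bromodomain and Y390A for the second.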